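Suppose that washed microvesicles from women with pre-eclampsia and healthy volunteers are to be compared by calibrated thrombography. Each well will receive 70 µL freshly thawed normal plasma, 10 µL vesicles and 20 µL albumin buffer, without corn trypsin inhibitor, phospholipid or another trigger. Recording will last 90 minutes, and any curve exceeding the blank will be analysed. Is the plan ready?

The acceptance rule equates detection with measurement. A weak stimulus acting against an inhibitor can produce a visible response that is too sluggish to quantify.

Here the plasma's tissue factor pathway inhibitor (TFPI) damps the vesicles. Many volunteer curves will pass the rule without finishing, giving inflated peaks, poor duplicates and no endogenous thrombin potential. A group difference could be understated.

The plan is not ready until TFPI is blocked, since omitting the additives leaves it active. Preincubate all plasma, calibrator wells included, with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. Source that plasma from tubes selected for low contact activation, such as Sarstedt Monovette 0.106 M. Then replace the rule with two requirements: treated blanks must remain flat, and healthy samples must return to baseline.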